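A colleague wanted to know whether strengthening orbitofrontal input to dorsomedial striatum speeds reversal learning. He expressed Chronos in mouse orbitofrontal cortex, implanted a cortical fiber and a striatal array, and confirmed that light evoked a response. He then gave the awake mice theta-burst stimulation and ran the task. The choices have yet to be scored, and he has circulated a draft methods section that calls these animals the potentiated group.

Measure whether theta-burst changes the evoked response in these mice, relative to mice given only test pulses. Until then, the label "potentiated" rests on an expectation from slices. That expectation holds in some awake preparations, but in this pathway both theta-burst and 5 Hz are likely to leave responses about where controls are. Minutes of 60 Hz, by contrast, tend to depress them strongly. Unchanged learning could therefore mean that the input was never strengthened.

I recommend this screen before he continues.

1. Set the light for reliable responses, usually 8–30 mW. Deliver 15 ms test pulses at 0.2 Hz for 30 minutes before and after induction.
2. Compare theta-burst, 15 minutes at 5 Hz, and five minutes at 60 Hz with time-matched controls. For theta-burst, use four pulses at 50 Hz per burst, ten bursts at about 10 Hz, and ten repeats.
3. Take peak-to-peak amplitude in the 100 ms after each pulse. Include electrodes only if, at baseline, it significantly exceeds that in the 100 ms before.
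4. Express one-minute bins as 100 × amplitude / mean baseline amplitude. Subtract the control change from each stimulated group's change, because responses drift.
5. Average electrodes within each mouse and give confidence intervals across mice. Counting correlated electrodes separately can make trivial differences significant.
6. Check evoked spiking and record movement, since 60 Hz speeds mice up during delivery and slows them later.

A flat theta-burst result becomes interpretable if 60 Hz lowers the response or cocaine (20 mg/kg, intraperitoneal) acutely raises it. Small or delayed effects would remain possible, and field potentials cannot distinguish synaptic change from altered cortical excitability.

My expectations rest on limited evidence, and outcomes vary between laboratories for unknown reasons. He should name the group according to what his own recordings show.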